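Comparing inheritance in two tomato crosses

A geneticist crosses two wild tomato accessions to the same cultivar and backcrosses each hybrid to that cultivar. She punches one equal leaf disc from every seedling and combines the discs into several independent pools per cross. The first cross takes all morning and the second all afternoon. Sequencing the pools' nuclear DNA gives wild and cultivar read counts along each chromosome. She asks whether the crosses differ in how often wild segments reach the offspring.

Before comparing allele ratios, decide whether the measured quantity could change during collection. Transcript ratios can, since two alleles may react unequally to temperature, light or time of day. Expression studies must therefore interleave their groups and model sampling order, and a morning group compared with an afternoon group would be confounded.

Here the material sequenced is nuclear DNA. Each seedling's genotype was settled at fertilisation, so the hour of punching has no bearing on it. The standard analysis applies, with no resampling or time adjustment.

Choose markers that distinguish both wild parents from the cultivar, and remove reads that map with a bias towards either allele. In each pool, calculate wild reads divided by total reads in windows along the chromosome. Half the backcross seedlings should be heterozygous, giving an expected fraction of 0.25. Compare the crosses using pools as replicates, allowing for the sampling of both seedlings and reads, and correct for multiple testing. A consistent difference across neighbouring windows supports unequal transmission or early survival of that segment.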